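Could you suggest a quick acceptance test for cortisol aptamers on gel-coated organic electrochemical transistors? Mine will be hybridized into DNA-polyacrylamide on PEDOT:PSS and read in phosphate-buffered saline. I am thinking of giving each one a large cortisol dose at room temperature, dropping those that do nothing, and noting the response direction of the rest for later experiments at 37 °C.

You could throw away a binder and get the survivors' directions backward. These signals can invert between roughly 20 and 35 °C, and in one known sequence they disappear midway although binding persists in solution. Test every aptamer at about 21, 25, 35 and 37 °C with a near-saturating dose, noting whether the amplitude rises or falls. Require repeatable results and flat vehicle-only and nonspecific DNA controls. Follow up silence with isothermal titration calorimetry at the same temperature. Keep the aptamers that respond at 37 °C, and use the direction you measure there.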